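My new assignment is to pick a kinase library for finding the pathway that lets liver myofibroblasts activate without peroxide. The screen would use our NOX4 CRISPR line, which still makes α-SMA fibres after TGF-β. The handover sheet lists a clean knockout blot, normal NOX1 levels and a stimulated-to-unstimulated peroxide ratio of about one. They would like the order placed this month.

Does this line actually lack peroxide? A ratio of one cannot tell me. Resting production could exceed the parent's, with NOX1 supplying it at normal expression while their common subunit, p22phox, accumulates. I would then be screening for a pathway that need not exist. Before ordering, I'll divide H₂O₂ by mg protein and hours for parent and knockout, stimulated and unstimulated, and blot the partner subunits. I'll also try NOX1 siRNA. Losing both peroxide and fibre induction would undermine the screen's premise. The evidence is inconsistent across labs, so I'll check ours directly.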